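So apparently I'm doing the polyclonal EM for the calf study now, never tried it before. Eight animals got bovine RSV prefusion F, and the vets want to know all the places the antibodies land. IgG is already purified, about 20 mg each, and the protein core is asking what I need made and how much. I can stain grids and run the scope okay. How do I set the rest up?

Ask the core for 1 mg of the same prefusion F, SEC purified and aliquoted, plus 0.3 mg of postfusion F and 0.2 mg of a prefusion-specific control Fab. Pilot one calf first.

1. Digest 5 to 10 mg of IgG with papain, checking a time course by gel.
2. Clean up by SEC. Protein A binds bovine IgG1 poorly, and leftover Fc separates from the complexes anyway.
3. Incubate 1 mg of Fab with 15 µg of F overnight, run SEC and stain immediately. Include F-only and nonimmune controls.
4. Collect about 100,000 particles per calf, classify without symmetry, then focus on each known site.

Tell the vets that EM shows the dominant sites and misses rare antibodies. Check apparent gaps by competition ELISA with site-specific monoclonals.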